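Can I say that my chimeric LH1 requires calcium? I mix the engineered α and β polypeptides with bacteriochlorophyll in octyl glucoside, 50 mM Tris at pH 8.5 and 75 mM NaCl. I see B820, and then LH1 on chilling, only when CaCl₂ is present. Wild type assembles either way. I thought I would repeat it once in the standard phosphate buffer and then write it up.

Repeat it without the NaCl first. Ionic strength is I = ½Σcz², where c is each ion's molarity and z its charge, and yours is about 0.09 M. Even 0.06 M can push a fragile construct's calcium-free assembly below detection. Switching to 50 mM phosphate at pH 7.5 takes you up to about 0.12 M and precipitates calcium too. Wild type tolerates that much salt, so its success cannot vouch for your buffer.

Dissolve 435 mg Tris base and 221 mg Tris hydrochloride per 100 mL, without back-titrating, for about 0.015 M. Optimize B820 by detergent dilution, then split the sample. Leave one portion alone, give another 5 mM CaCl₂, and give a third 15 mM NaCl to match the calcium portion's ionic strength. Compare B820, and LH1 after chilling to 4 °C, relative to free pigment.

If weaker assembly now appears without calcium, report enhancement, with the fold change and ionic strength. Otherwise, write that none was detected under those conditions. The salt limit rests on little evidence, so find yours by adding NaCl back gradually.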